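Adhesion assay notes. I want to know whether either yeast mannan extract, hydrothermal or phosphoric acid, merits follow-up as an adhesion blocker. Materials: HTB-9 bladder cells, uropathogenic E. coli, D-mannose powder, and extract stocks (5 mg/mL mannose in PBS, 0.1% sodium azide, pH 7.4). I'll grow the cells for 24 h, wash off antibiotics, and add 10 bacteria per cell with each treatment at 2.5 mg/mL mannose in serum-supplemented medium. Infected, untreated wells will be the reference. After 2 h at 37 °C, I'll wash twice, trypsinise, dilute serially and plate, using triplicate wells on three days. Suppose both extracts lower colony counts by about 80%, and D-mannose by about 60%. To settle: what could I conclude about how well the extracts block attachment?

At face value, both extracts block attachment better than D-mannose. However, colony counts also depend on how much the bacteria grow during the incubation, so could any treatment suppress growth? D-mannose made from powder should not. The extract stocks, though, are diluted only twofold, leaving 0.05% sodium azide, about 8 mM, in those wells alone. That is enough to inhibit E. coli growth substantially, and it may also stress the bladder cells.

Untreated bacteria could double roughly two to four times in 2 h. An 80% drop corresponds to just over two lost doublings, and the extracts' advantage over D-mannose to only one. Azide could therefore explain much or all of their effect.

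I need to repeat this with azide-free extracts, match the PBS fraction across wells, and count total viable bacteria in parallel unwashed wells. As it stands, the D-mannose result reasonably indicates blocked adhesion, but I cannot conclude that either extract blocks attachment, let alone that it outperforms D-mannose.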